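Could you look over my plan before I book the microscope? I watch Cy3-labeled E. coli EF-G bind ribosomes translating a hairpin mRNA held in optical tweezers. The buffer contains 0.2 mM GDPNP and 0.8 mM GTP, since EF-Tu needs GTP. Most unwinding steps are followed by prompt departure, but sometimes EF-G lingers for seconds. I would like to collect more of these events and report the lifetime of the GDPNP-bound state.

Spend that microscope time on several mixtures. EF-G appears to escape the stall by swapping GDPNP for GTP while still on the ribosome. Each recapture of analog extends the wait, so one mixture can give a lifetime severalfold shorter than another.

Keep total nucleotide at 1 mM and use 0.1, 0.33 and 0.75 mM GDPNP, plus a GTP-only control. Allow for dwells of tens of seconds by recording for several minutes, with a bleaching lifetime near ten times the longest expected mean.

Time productive events from unwinding to departure, treating truncated ones as censored. Fit each mixture independently by maximum likelihood to

p(t) = (f/τslow)exp(−t/τslow) + ((1−f)/τfast)exp(−t/τfast).

If only the slow fraction f rises, your data fit departure with analog still bound, and one lifetime will do. If τslow also rises, exchange is supported, and each lifetime must be quoted with its ratio. Exchange has only been inferred from kinetics, so inspect long events for fluorescence gaps that could mean a second EF-G replaced the first.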